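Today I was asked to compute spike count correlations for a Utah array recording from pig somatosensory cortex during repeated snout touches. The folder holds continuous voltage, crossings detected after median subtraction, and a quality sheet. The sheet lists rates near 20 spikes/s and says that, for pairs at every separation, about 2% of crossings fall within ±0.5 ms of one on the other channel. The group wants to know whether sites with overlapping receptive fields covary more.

I should use the existing crossings and calculate the correlations in the normal way. Array counts become misleading when background voltage that survives median subtraction drives several electrodes over threshold at the same instant. That leaves a surplus of near-simultaneous events, and the remedy would be to whiten across channels, using a spike-free covariance, before detecting again.

Here there is no surplus. A 1 ms window at 20 spikes/s catches a partner event about 2% of the time by luck, which is what the sheet lists even for neighbours. Reprocessing the voltage would therefore gain me little.

I will count events in a fixed window after each touch, z-score the counts within each stimulus location, and take the Pearson correlation across trials for every pair. Then I will relate those values to receptive field overlap, comparing pairs at similar separations. I will also plot counts over the session, since slow drift can raise correlations. My report will describe these as multiunit values, which can exceed those between single neurons.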